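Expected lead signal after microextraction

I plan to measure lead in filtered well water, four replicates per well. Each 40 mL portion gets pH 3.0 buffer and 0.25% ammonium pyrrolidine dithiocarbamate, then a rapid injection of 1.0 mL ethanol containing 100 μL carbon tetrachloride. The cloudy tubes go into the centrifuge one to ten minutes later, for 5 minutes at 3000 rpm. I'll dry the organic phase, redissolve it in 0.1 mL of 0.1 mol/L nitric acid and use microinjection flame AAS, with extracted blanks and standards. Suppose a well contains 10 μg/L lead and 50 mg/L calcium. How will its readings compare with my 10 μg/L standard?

The well should read essentially the same as your extracted 10 μg/L standard, with the four replicates scattered around that value.

At pH 3, pyrrolidine dithiocarbamate binds lead strongly to form a neutral complex that enters carbon tetrachloride. Calcium has very little affinity for this sulfur ligand, so at 50 mg/L it stays in the water, neither using up the reagent nor reaching the flame in meaningful amounts.

The variable wait before centrifugation would matter if extraction took several minutes. However, the injection creates a cloud of tiny droplets with a huge surface area and very short diffusion distances, so transfer is essentially complete within seconds. Tubes that wait one minute and ten minutes will give the same recovery.

Each 40 mL portion contains 0.4 μg of lead, giving about 4 mg/L in the final 0.1 mL at full recovery, which flame AAS measures readily. Routine losses are shared by your extracted standards, so the calibration should return about 10 μg/L.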